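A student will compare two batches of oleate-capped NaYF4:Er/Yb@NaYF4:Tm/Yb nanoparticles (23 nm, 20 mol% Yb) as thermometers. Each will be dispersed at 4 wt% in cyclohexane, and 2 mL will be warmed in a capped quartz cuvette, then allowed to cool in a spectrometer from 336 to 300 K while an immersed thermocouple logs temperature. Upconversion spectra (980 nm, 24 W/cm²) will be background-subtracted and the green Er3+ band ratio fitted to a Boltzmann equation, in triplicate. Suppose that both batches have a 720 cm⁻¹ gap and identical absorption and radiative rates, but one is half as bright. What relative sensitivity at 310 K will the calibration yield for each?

I start from the fact that relative sensitivity is ΔE/kT², which contains no brightness term. Something would have to disturb the ratio's temperature dependence to separate these batches.

Oleate and cyclohexane supply C–H vibrations that quench excited ions, and differing surface protection could explain the dim batch. However, the two green Er3+ levels exchange population far faster than they decay, over roughly 100 microseconds, so twofold quenching leaves them in equilibrium. The Tm3+ in the shell emits mainly outside the green bands, and the capped quartz cuvette limits evaporation, with the solvent staying below its 354 K boiling point.

The laser also deposits heat. Cyclohexane absorbs weakly at 980 nm, but I estimate that the Yb3+ absorbs roughly 15 to 20% over a centimetre. A millimetre-wide beam would deposit a few tens of milliwatts. The thermocouple registers bulk warming, so only the local excess matters, probably a few kelvin with convection. A 3 K offset changes the fitted slope by about 2%, whereas a 10% error needs around 15 K. Both batches absorb equally and convert most of that energy into heat, so even this small bias will be nearly identical. Keeping the thermocouple just outside the beam avoids heating it directly.

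I therefore expect 720/(0.695 × 310²), or about 1.1% per kelvin, for both batches. The dimmer one will simply be less precise, with about 1.4 times the temperature uncertainty at equal acquisition time if photon noise dominates.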